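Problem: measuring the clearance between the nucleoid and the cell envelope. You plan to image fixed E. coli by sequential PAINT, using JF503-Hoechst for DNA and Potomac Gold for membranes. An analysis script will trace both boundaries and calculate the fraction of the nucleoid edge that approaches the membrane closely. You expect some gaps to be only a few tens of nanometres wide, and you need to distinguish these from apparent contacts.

The usual approach is to image in PBS and tune the boundary threshold afterwards, but no threshold can recover photons that were never collected. Both probes are dimmer in PBS than in Tris with cysteamine (MEA). Poorer precision spreads each boundary, so narrow gaps can be scored as contacts.

Change the buffer before adjusting the script. Tris/MEA reduces localisation uncertainty by around a third for JF503-Hoechst, and Potomac Gold also benefits. Both gains are established in fixed E. coli. The DNA probe's binding events remain about the same length, so concern about thiol-induced blinking should not deter you.

1. Treat the fixed cells with 0.5% Triton X-100 for 45–60 minutes, then wash.
2. Freshly prepare 100 mM Tris, 100 mM MEA and 10 mM NaCl. Adjust to pH 8.0 once the MEA is in, and leave out oxygen scavengers. Do not simply add MEA to PBS, because pH, salt or Tris could be responsible for the improvement.
3. Start the Hoechst conjugate at 400 pM and work towards 800 pM, stopping while spots are still separate. Titrate the membrane probe independently.
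4. Acquire 10,000–15,000 DNA frames of 20–30 ms under highly inclined illumination at 1–5 kW/cm². Record the membrane channel in the same buffer.
5. Estimate nearest-neighbour precision in each channel, and then merge consecutive localisations.
6. Correct drift, register the channels and trace the boundaries. Report gaps smaller than your combined measurement error as unresolved.

Adding a PALM channel would change this advice, since reducing buffers can impair proteins such as PAmCherry. Thiol-free 150 mM Tris at pH 8.0 is then workable with JF503-Hoechst, though it may be less bright. With only the two probes planned here, acquire both channels in the full Tris/MEA mixture and calculate the clearances from those images.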